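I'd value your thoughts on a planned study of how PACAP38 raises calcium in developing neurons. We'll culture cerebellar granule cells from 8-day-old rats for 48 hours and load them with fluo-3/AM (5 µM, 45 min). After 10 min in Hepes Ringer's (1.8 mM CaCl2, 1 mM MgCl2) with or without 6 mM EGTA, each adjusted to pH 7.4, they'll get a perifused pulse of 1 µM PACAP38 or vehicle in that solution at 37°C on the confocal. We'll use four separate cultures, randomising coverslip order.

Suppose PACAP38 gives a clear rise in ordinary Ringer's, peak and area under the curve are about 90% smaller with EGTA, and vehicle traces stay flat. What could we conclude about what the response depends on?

Let's list what changes between our two baths. With 6 mM EGTA against 1.8 mM calcium at pH 7.4, free calcium falls to roughly tens of nanomolar. Chelation releases protons, but we have adjusted the pH, and most of the magnesium stays free. EGTA also stays outside the cells, so it does not compete with fluo-3.

Could it stop PACAP from binding? Flat vehicle traces wouldn't reveal that. However, PAC1 is a class B receptor that recognises its peptide through contacts with its extracellular domain and transmembrane core, without a recognised need for a calcium bridge. We are also applying 1 µM to a receptor with roughly nanomolar affinity. Even a tenfold loss of affinity would leave it almost fully occupied, and losing 90% of the occupancy would take a shift of thousands of times. That is not a plausible explanation here.

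We should also ask whether the cells start from the same state. Ten minutes in EGTA can lower resting calcium and partly drain intracellular stores, which are small in these neurons. That effect would not cancel against vehicle, and it could account for some of the lost signal. It is still a consequence of removing external calcium, but it means we cannot translate the reduction into 90% influx and 10% release. Release from stores could also be the trigger for subsequent entry.

We could therefore conclude that the PACAP38 calcium response depends largely on extracellular calcium, with entry across the plasma membrane the likeliest major contributor. The result would not identify the channels or exclude a role for stores. If we want to separate those contributions, we can remove calcium only seconds before the pulse and compare that with thapsigargin pretreatment in normal Ringer's.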